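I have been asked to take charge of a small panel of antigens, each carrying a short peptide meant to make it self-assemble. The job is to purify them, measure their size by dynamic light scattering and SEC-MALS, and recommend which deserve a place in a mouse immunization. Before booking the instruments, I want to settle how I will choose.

My instinct is to pick whatever forms particles. But we need antibodies, and neither our product nor our epitopes require a defined assembly. With a β-annulus peptide on one viral receptor-binding domain, protein that looks largely monomeric by both methods is substantially more immunogenic in mice. It also leaves immobilized receptor slightly more slowly and stays longer in lymph nodes. Sizing would show me none of that.

My panel may behave differently, so I need to ask the animals. That means extra mice, under a rule nobody has compared with the alternatives.

I will log size and keep everything pure, soluble and properly folded. I must also resist polishing down to the monomer peak, since a few stable aggregates might be doing the work.

Each affinity-purified fusion gets about six mice, as does its unfused partner, with identical boundaries, tags, purification, endotoxin level, dose and adjuvant. I will read titers and neutralization after priming and boosting. If both groups fail, saturate or scatter widely, I will adjust and repeat. Otherwise, I will drop fusions whose data exclude a useful gain and remake clear winners for confirmation.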